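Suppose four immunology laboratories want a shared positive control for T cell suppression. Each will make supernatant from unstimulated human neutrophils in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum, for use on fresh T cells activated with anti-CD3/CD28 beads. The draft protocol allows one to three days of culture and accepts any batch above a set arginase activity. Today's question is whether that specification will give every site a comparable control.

It will not, because a batch can pass that test and stimulate the T cells. Under these conditions, one-day supernatant has plenty of arginase activity and raises proliferation above that in unconditioned medium. Two-day supernatant suppresses it, and three-day supernatant abolishes it. The enzyme needs time to use up the arginine. Two sites could follow this draft faithfully and get opposite results.

So fix the time first, at 72 hours. Then fix the density at 2.5 million neutrophils/ml, since a tenth of that fails to suppress. Specify the arginine as well, because the roughly 1 mM in ordinary RPMI can prevent the effect.

Have each site make a companion batch with the arginase inhibitor nor-NOHA at 1 mM from the start, plus cell-free media with and without the drug. Expect the companion to boost proliferation, because depletion was hiding a stimulatory effect. At setup, confirm arginine loss by preventing suppression with 500 to 1,000 µM arginine throughout conditioning.

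The laboratories should accept a batch when it suppresses measured proliferation and its inhibited companion does not.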